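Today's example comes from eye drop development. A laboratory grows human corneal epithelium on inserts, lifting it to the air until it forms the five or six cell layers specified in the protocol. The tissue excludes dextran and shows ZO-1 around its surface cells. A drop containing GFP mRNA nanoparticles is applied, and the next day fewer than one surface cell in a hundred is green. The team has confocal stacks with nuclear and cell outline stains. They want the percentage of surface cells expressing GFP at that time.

Ask first what the tissue is meant to look like. In a culture intended to be one cell thick, rare positives deserve suspicion. Stray unpolarized cells can lie on the sealed sheet and take up the dose, and counting the top layer then measures the wrong population.

This tissue was grown to five or six layers on purpose. Its superficial cells rest on other cells just as they do in your own cornea. They form the barrier, and they are the cells the drop is supposed to reach. Excluding them for having cells underneath would discard the target. So we do the ordinary thing and count the surface.

First, choose fields by a fixed pattern, without looking at GFP. With a rare signal, hunting for attractive fields will inflate your answer considerably.

Second, set the fluorescence threshold on tissue given a control drop and imaged with the same settings. Even a little autofluorescence matters at this frequency.

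Third, outline the superficial cells with the green channel hidden. Follow the surface through the stack, since it will not be perfectly flat.

Fourth, reveal the green channel and calculate 100 times the number of positive superficial cells, divided by the number of all superficial cells. Keep the deeper nuclei out of that denominator, because the question concerns the surface.

Fifth, cover enough area. About a hundred positives gives a relative counting precision of roughly twenty percent either way. If the rate were half a percent, you would need about twenty thousand surface cells.

Finally, calculate a value for each insert and report the mean and spread across independent tissue preparations. Fields from one insert are repeated looks at the same sample, so do not treat them as independent replicates. The team can then report that figure as the percentage of surface cells expressing GFP one day after dosing.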